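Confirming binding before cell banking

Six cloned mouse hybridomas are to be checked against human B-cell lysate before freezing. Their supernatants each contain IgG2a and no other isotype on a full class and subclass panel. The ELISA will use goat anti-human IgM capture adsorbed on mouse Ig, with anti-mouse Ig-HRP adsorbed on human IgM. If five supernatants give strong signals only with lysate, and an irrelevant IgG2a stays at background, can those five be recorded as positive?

These supernatants are clonal and confirmed to contain no IgM, so the five can be recorded as positive. The same sandwich misleads when it is used on cultures that secrete mouse IgM, which score regardless of specificity even with both reagents adsorbed. Whether that reflects recognition by the goat serum or simple stickiness, it cannot occur without mouse IgM in the sample.

The ordinary procedure is therefore sufficient. Coat and block the plate, then add lysate or buffer to paired wells. Apply each supernatant in replicate, with the irrelevant IgG2a at a similar concentration, and follow with the conjugate, washing between incubations. Develop the plate and compare each sample with its own buffer wells and with the isotype control. A signal clearly above both indicates binding to captured lysate material.

There is no reason to prepare F(ab')2 capture plates or add protein G detection, because there are no IgM signals to eliminate. Bank the five positive clones and continue with their normal specificity testing.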